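An NMR titration measures how tightly molecules bind by following a proton's signal as a partner is added. For weak binders, different protons on one molecule can give conflicting affinities, for reasons unknown. A good fit to one proton gives no warning of the conflict.

Field spectrometers estimate crop water content from reflected light. Units fitted with different mirrors or gratings can disagree about the same plot, perhaps through stray light and detector background, although each repeats well. In both fields, precision describes one way of looking, and leaves out the disagreement between ways.

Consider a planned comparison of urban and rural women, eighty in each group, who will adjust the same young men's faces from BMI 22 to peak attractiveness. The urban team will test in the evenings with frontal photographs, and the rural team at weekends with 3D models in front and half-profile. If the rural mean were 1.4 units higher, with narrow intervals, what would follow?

Each group is observed through a different probe, whose contribution appears in neither interval. Format corresponds to the chosen proton or spectrometer, and here it would make rural taste look heavier.

No regional conclusion would follow. Two-view 3D by itself yields settings about that much above frontal photographs, removing their apparent preference for slimming, while similar rater groups differ very little. As this offset is unexplained and untested across populations, it must be measured locally. Have women at both sites adjust both formats in randomized blocks, compare sites within each format, and check for a site-by-format interaction.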